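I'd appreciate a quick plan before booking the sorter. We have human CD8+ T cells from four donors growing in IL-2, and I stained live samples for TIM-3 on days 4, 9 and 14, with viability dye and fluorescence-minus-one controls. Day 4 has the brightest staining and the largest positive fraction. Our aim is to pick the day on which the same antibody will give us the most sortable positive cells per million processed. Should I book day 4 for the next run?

Book day 4. Live-cell staining can mislead when the question concerns total TIM-3, because older effectors may carry much of it internally. Your sort depends only on antibody bound to the outside of living cells, which is exactly what you measured.

Gate on live CD8+ singlets, set the positive boundary with each day's control, and check that day 4 leads within each donor. Multiply the positive fraction of all cells by one million to estimate yield before sorting losses. Keep the same conjugate and staining conditions for the sort.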